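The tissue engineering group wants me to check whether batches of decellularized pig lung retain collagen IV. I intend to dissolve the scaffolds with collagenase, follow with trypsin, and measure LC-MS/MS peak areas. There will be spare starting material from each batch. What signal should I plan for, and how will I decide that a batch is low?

The usual assumption is that collagenase makes collagen IV too faint to follow, but that could mean dismissing a useful signal. In isolated retinal vascular basement membranes, it stays a leading component when the whole digest is analyzed. Lung scaffold is a different material, so I cannot borrow that rank, share or chain ratio.

I will keep the whole digest, since the collagenase supernatant carries released collagen IV, and I will expect to detect the protein. Pilot replicates will give me my own α1 to α2 ratio and my own share, calculated as collagen IV area over total matrix area. A steady ratio will not prove recovery, because equal losses leave it unchanged.

Since my verdict concerns abundance, and signal may understate content, I will search one digest with trypsin specificity and again with relaxed specificity plus hydroxyproline. If the share rises substantially, I will try the broader search or NC1 peptide standards. If both signals are weak, I will look for undissolved residue and immunoblot the spare material before calling any batch low.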